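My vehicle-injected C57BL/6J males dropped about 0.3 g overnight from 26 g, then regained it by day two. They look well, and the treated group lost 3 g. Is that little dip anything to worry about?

No, that dip is nothing to worry about. A 0.3 g drop is about 1% of body weight, well within normal daily variation from food, water and gut contents. Handling and injection can also reduce feeding for a night, and your mice recovered promptly and look well. Carry on weighing at the same time each day, and compare the groups as percentage change from their own baselines.

The treated mice are the ones to watch, since 3 g is about 12% from a similar starting weight. Weigh them at least daily and check that against your protocol's limit, often 15 to 20%. If you offer softened food or gel, give it to both groups, and call the vet promptly if any become hunched, cold or inactive.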